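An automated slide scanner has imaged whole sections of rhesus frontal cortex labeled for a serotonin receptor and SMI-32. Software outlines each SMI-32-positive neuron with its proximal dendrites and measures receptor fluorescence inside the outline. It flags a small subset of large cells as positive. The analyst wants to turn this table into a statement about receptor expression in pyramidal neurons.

Consider how a cell enters the table. SMI-32 labels many pyramidal neurons and some large multipolar neurons that are probably interneurons. Let m be the multipolar fraction of outlined cells, and let p and q be the receptor-positive fractions of the pyramidal and multipolar groups. Then:

Pyramidal share of flagged cells = (1 − m)p / [(1 − m)p + mq].

If p is zero, this share is zero however small m is. Knowing that most outlined cells are pyramidal therefore cannot make the flagged ones even putatively pyramidal. Filtering by size fails because both groups contain large cells.

The missing evidence must come from two other observations. First, revisit flagged cells with confocal stacks and require a pyramidal soma with a dominant apical dendrite directed toward the pia. Second, pair the unchanged receptor stain with neurogranin in the same area, where true pyramidal expression should reappear.

Two positive checks justify "pyramidal." Multipolar shape without neurogranin overlap indicates probable interneurons, and disagreement remains unresolved. Evidence for these multipolar cells is only qualitative, so inspect your own sections instead of assuming m.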